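Anyone purifying a soluble, histidine-tagged protein expects it to stick to a nickel column. Some fusions with positively charged peptides run straight through, possibly because the tag is tucked away. An overnight incubation with the mild detergent sarkosyl improves their capture.

On protein blots, one antibody gives weak bands for the lipid carrier ApoE when it bears sialic acid sugars, which may obstruct recognition. Trimming them off strengthens the bands without adding protein. In each case, binding depends on the target's condition as well as its quantity.

Exercise.

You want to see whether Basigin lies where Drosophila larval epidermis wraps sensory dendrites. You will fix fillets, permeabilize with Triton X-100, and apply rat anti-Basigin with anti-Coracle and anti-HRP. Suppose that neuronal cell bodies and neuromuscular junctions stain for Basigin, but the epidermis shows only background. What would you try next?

Solution. Everything rests on one probe meeting its target after one kind of preparation. Protein left in an unrecognizable state will seem absent, however plentiful. Epidermal Basigin is the counterpart of the escaping fusion or the sugared ApoE: it goes undetected after fixation, possibly through masking. Because neurons and junctions still stain, they lend false authority to the negative.

Unlike those proteins, it has no established rescue treatment, so let the antibody bind before the fixative arrives. Give freshly dissected fillets 15 minutes at room temperature in primary diluted 1:100 in plain saline. After three 3-minute PBS rinses, fix for 18 minutes in 4% paraformaldehyde, then counterstain. Use Tween-20, initially 0.3%, in place of Triton, as this antibody reportedly requires, although that swap alone won't recover the signal. Run fixed-first and no-primary fillets alongside, and look for Basigin overlapping Coracle.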